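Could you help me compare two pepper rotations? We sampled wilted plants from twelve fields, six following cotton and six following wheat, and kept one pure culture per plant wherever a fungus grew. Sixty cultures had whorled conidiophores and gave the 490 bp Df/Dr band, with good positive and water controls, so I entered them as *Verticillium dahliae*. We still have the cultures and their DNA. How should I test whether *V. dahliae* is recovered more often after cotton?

The 490 bp Df/Dr band is not unique to *V. dahliae*. *Gibellulopsis nigrescens* can produce it, looks similar and occurs on both pepper and cotton. *V. isaacii* and *V. longisporum* A1/D1 can amplify too, and your controls would reveal none of this. If misnamed cultures are commoner in one rotation, they could create or hide a difference, so settle the names first.

1. Amplify and sequence ITS with ITS1/ITS4 from all sixty, however convincing their bands. This matters most. Repeat poor reads and repurify any mixed cultures.
2. Align the reads with authenticated references for all ten *Verticillium* species and *G. nigrescens*. Trim to equal length and build a bootstrapped tree rooted on *Gibellulopsis*. Avoid copying top database hits, since true *V. dahliae* often matches records labelled *V. longisporum*.
3. Run A1f/A1r, because *V. longisporum* A1/D3 carries *V. dahliae*-type ITS. The hybrid gives a 310 bp band, and *V. dahliae* gives none.
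4. Count a culture only if it groups with the *V. dahliae* references and is A1-negative beside a working positive control. Allow minor ITS variation, and believe a clean sequence over the Df/Dr band. List unsequenced cultures as "presumptive *V. dahliae*; *G. nigrescens* not excluded".
5. Look again at resting structures. *V. dahliae* makes microsclerotia and *G. nigrescens* only chlamydospores, though their absence proves nothing. Sequence actin or elongation factor 1-alpha for unclear placements.
6. For each field, divide plants yielding confirmed *V. dahliae* by plants sampled. Compare rotations with fields as the replicates, for example by quasibinomial regression, and repeat with presumptive cultures included.

Evidence on how often the primers mislead is thin, and the rate may depend on reaction conditions, so do not apply a blanket correction. Running known *G. nigrescens* DNA will show whether it amplifies in your hands.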